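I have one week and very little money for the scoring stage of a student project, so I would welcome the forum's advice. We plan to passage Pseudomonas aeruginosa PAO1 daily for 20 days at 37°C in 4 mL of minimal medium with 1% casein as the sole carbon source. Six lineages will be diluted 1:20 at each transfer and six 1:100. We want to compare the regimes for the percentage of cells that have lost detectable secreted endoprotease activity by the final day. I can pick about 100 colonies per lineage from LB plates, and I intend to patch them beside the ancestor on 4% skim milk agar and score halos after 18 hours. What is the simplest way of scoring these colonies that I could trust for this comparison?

Milk patches are the obvious choice, so let's consider whether they could misread one regime more than the other.

Growth on casein should favour cheats, especially lasR mutants, which make little LasB elastase. The regimes differ in bottleneck size and generations, but those are part of the treatment. Picking from LB lets nonproducers grow, and regrowth removes any enzyme carried over from the culture. Slow growers could have small halos, but we would see their poor growth on the patch.

The harder question is whether a mutant would actually look negative. The ancestor shows that the plate can reveal a producer, but says nothing about how a cheat appears. On milk, lasR mutants can retain some clearing through residual protease and delayed Rhl activity, particularly from heavy patches or after long incubation. If the regimes favoured different mutants, that could bias a count of cheats. However, our stated endpoint is loss of detectable activity, so a weak producer is legitimately positive, and the fixed 18-hour reading limits late clearing.

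Could the ancestor grow while true negatives fail to? If the plates contain only milk and agar, that is a risk: PAO1 cannot use lactose, so nonproducers would depend on minor nutrients such as citrate, or on their neighbours' digestion. Discarding thin patches as failed transfers would then remove the very cells we want to count, while accepting them would confuse poor growth with protease loss. The recipe as given doesn't settle this, but a nutrient base cheaply does.

We should therefore patch as planned, making sure the 4% milk agar has a base such as quarter-strength LB. At 18 hours, we score each grown patch as halo or no halo beside the ancestor, then compare the six lineage percentages per regime. We can be fairly confident of detecting a large difference, though variation among lineages may hide a modest one.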